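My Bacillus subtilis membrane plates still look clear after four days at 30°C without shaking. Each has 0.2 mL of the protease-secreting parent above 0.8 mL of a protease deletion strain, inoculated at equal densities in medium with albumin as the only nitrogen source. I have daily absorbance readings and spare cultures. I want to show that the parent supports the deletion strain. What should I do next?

Most people would just wait longer. Four days is indeed early, and nine is a reasonable first allowance, but time may not fix these plates.

Work out deletion cells as a fraction of all connected cells, using density times volume for each chamber. You have 0.8/(0.8 + 0.2) = 0.8. The parent bears the whole enzyme cost while its neighbours absorb the digested protein, and at this fraction neither may grow detectably. Start fresh plates with the parent below, which brings the fraction to 0.2 and should support both.

Alongside them, place parent inserts over uninoculated medium. Better growth there points to suppression by the deletion strain beyond simple dilution. Duplicate the pairings with glutamate for three days to confirm that both strains can grow. Keep the old plates too, since clear cultures may hold living spores.

Collapse does not occur in every system, and some mixtures recover fully or beat producers alone. Check yours with a range of inoculum ratios and albumin concentrations in one fixed arrangement, tracking each until its yield stops rising.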